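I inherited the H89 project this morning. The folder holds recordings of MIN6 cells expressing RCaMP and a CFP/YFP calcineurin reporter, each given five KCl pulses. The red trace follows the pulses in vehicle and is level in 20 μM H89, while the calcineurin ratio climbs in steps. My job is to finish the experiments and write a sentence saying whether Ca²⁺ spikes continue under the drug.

Calcineurin needs Ca²⁺, so those steps make me doubt my detection limit. RCaMP can miss spikes under H89, probably because its affinity is low. I will co-express high-affinity YC-Nano50 with RCaMP in sister dishes, dropping the calcineurin reporter since it shares CFP/YFP. They will get identical pulses with and without H89, maintained through washes. Once both indicators track control pulses, I will count reversible, pulse-locked yellow/cyan rises exceeding buffer-only responses. If only YC-Nano50 responds, my sentence will say that spikes persist in parallel cells, with their size undetermined.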